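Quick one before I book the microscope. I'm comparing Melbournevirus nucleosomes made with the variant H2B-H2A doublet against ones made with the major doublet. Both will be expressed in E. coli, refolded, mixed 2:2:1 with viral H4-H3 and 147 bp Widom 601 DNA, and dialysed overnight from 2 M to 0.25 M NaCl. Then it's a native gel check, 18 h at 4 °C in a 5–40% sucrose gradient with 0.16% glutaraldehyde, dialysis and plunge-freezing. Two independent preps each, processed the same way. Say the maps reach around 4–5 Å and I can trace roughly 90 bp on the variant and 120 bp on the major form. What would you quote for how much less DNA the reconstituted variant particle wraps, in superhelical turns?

The conversion is simple, so the main question is whether traceable DNA is a fair measure of wrapped DNA. Flexible ends vanish on averaging, and a poorer map can make an arm look shorter. But 30 bp is three double-helical turns, about 10 nm of duplex, and DNA is conspicuous at 4–5 Å. Contour choice might move each end by a few base pairs, but it is unlikely to erase that much firmly bound DNA from one of two comparable maps. The missing ends may still touch the histones transiently, so what you are measuring is stable wrapping.

Fixation could also matter, because glutaraldehyde modifies lysines and can favour some conformations over others. To create the whole gap, though, it would have to release about three histone–DNA contacts selectively in the variant. With identical treatment and agreement between independent preps, a real difference in grip is much more likely, even if fixation shifts the absolute lengths somewhat.

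The other way to get about 90 bp is to lose one H2B-H2A doublet and image a hexasome-like particle. That would change the interpretation, but your maps will reveal it directly: histone helices are visible at this resolution, and an absent doublet would leave a large hole. Just confirm that both copies have comparable density when you build the model.

A canonical nucleosome wraps 147 bp in about 1.65 turns, or roughly 89 bp per turn, so 30 bp comes to 0.34 turns. Using the roughly 80 bp per turn of the tightly curved central region gives 0.38. I would quote about a third of a superhelical turn less stably wrapped DNA (roughly 0.3–0.4 turns, or 30 bp), with about 1.0–1.1 turns on the variant against 1.35–1.5 on the major form, for crosslinked particles on 601 DNA. Go ahead and book the microscope.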